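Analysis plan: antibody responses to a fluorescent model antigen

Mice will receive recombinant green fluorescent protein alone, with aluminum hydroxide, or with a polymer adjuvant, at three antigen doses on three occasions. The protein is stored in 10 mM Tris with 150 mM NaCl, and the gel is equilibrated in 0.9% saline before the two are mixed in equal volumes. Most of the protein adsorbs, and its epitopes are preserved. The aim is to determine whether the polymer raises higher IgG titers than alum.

The alum comparator was reviewed for suitability. A formulation accepted on binding data can understate alum's potency when the final mixture has very little salt, as happens when protein in a dilute sugar buffer meets gel suspended in water. Here the components contain 150 mM and about 154 mM NaCl, so their mixture contains about 152 mM. Ionic strength is already near physiological, and the comparator will be used unchanged, without additional buffer groups.

Animals will be randomized, the aluminum dose will be constant, and preparation times will be standardized. Sera collected after each immunization will be assayed by staff blinded to treatment.

Log titers will be analyzed in a mixed model with adjuvant, antigen dose, visit and their interactions as fixed effects, and mouse as a random effect. The primary result will be the polymer-to-alum ratio of geometric mean titers after the final immunization, averaged over doses, with a 95% confidence interval. Ratios at individual doses and earlier visits will be secondary. Alum will also be compared with protein alone to confirm its adjuvant activity.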